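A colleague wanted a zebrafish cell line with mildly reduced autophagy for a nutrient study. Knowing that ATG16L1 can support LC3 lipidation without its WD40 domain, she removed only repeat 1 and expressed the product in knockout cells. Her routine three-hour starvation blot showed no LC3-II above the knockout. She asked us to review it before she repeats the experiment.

Most people would starve longer or add bafilomycin, but neither is likely to help. One missing repeat ruins the propeller and can silence the protein, even blocking FIP200 from its surviving site. Complete domain removal is generally gentler.

She should compare both deletions with full-length rescue at equal expression, measuring flux at 0, 1, 3, 6 and 12 hours. She should also compare untreated protein turnover, because an eventual response can conceal hours of delay and a basal defect. Published findings are inconsistent, so the pattern needs testing in fish cells.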